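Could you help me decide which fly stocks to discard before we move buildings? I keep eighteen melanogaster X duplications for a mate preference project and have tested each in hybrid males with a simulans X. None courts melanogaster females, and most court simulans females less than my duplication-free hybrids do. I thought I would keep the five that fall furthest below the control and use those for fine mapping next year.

That shortcut could preserve five sluggish lines and discard the one you want. Carriers generally court much less than duplication-free males, and a segment can change preference without overcoming rejection of melanogaster females.

Before discarding anything, confirm that F1 hybrid females are courted sometimes but disfavored. Then give about 80 males per line F1 females and another 80 simulans females. Within each line, calculate the F1 courting fraction minus the simulans fraction. Prioritize positive differences that survive Fisher's exact test with Holm correction. Negative regions could still hold recessive alleles.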